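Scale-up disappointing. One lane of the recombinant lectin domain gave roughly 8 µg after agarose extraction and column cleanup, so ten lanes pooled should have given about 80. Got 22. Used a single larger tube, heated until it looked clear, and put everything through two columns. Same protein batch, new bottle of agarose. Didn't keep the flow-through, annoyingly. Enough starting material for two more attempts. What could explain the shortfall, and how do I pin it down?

I'd suspect the pooled melt first. A big tube heats slowly and can look clear while residual gel fouls the columns. Longer heating may also have aggregated the protein, possibly by oxidation, so that it binds but won't elute. If you use iodide and silica, add fresh 1% DTT or β-mercaptoethanol before heating, unless you need intact disulfides or activity. Adding it only at elution is too late.

Next is overloading, since each column took five times the protein and agarose of your pilot, though silica should handle 40 µg of protein. The new agarose comes last, but check that it is the same grade, especially if the old one was low-melting. If your lectin binds galactose, it could also be sticking to residual agarose.

If you still have the columns, elute them again, then strip them with hot SDS buffer to see what stayed behind. A blank result won't exclude stuck aggregates.

Spend six lanes on a test. Process one lane each of old and new agarose exactly as in the pilot. Dissolve three together (new agarose, same buffer ratio), then put one third through one column and two thirds through another. Heat the sixth (new agarose) as long as the pool, with reductant added. Keep every flow-through and wash, and desalt them for a gel.

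A poor yield from the new single lane but not the old implicates the agarose. If both singles work but the one-third portion fails, blame the pooled melt. If only the double load falls short, with protein in its flow-through, it is capacity.

For the real run, use ten tubes and ten columns, heating only until dissolved and pooling only the eluates. Include reductant if the sixth lane did well.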